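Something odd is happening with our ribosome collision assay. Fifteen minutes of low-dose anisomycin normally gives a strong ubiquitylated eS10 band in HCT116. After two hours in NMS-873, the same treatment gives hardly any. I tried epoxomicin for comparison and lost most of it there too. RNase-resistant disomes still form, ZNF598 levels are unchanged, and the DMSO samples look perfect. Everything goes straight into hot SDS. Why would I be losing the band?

You are most likely running short of free ubiquitin. Blocking either p97 or the proteasome can trap it in conjugates, leaving little for ZNF598 to put on eS10 two hours later. That fits two different inhibitors having the same effect while collisions and the ligase persist. It does not happen in every system, so check it in your cells.

Run your existing lysates on a 15% gel, transfer to a 0.2 µm membrane and blot for ubiquitin. Look for less monomer and more high molecular weight smear. Probe ubiquityl-H2A or H2B too, as these often show depletion more clearly.

Next, try pretreatments of 0, 15, 30, 60 and 120 minutes, keeping anisomycin at 15 minutes. I would expect the band to survive simultaneous addition and fade with longer pretreatment, and even an hour may be too long. Both inhibitors act quickly, so a short exposure is probably your fix, provided the band holds up against DMSO. If you need two hours, try overexpressing wild-type ubiquitin. Rescue would be the best evidence for depletion, though it may be partial.

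The less likely contributor is stress-induced eIF2α phosphorylation, which reduces ribosome loading and could leave you with fewer collisions. If the disome peak is smaller than in DMSO, check phospho-eIF2α and see whether 200 nM ISRIB restores the band.

Until you have checked ubiquitin supply, avoid reading this as a direct requirement for p97 in eS10 ubiquitylation.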